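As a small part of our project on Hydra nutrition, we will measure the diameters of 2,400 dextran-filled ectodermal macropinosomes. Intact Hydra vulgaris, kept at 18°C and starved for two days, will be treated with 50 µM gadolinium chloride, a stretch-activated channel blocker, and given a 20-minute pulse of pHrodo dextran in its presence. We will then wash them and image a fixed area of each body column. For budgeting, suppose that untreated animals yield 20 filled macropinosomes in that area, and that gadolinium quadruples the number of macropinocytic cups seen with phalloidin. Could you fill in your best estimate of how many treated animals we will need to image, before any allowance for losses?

The tempting calculation multiplies 20 by four and divides 2,400 by the resulting 80, giving 30 animals. Its weakness is that the fourfold figure describes cups, while the objects to be measured are sealed, filled vesicles. To be counted, dextran must enter a cup, be enclosed during the pulse, survive the wash and reach a compartment acidic enough to light up pHrodo.

Access is unlikely to be limiting, since the ectoderm faces the medium and the untreated yield already reflects that barrier. Closure is the serious problem. Phalloidin gives a snapshot, and the number of cups present equals their rate of formation multiplied by their lifetime. Four times as many could mean four times as many starts, or cups that linger four times as long, or many that never seal. Gadolinium is present throughout the pulse and is a broad inhibitor of calcium entry that also binds membrane lipids, so it could plausibly both release cup formation and hinder completion. Dextran in any cup still open is lost in the wash.

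The later steps concern me less. Acidification takes time, but the baseline of 20 already includes that delay, provided imaging follows the same schedule. Fusion could reduce the count, though a short pulse limits the opportunity. Starvation and temperature are shared with the untreated animals and need no correction.

The cup count therefore does not justify any particular gain in yield. Blocking stretch signalling may truly increase initiation, but slower or failed closure could cancel that gain or even reverse it. The only figure supplied for the object actually measured is 20 per field, and 2,400 divided by 20 is 120.

Enter 120 treated animals, assuming about 20 filled macropinosomes each. I am fairly confident that 30 would leave you short, because the extra cups risk being slow or unable to close. That defect is unproven, and the true requirement could differ from 120 by twofold or more in either direction.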